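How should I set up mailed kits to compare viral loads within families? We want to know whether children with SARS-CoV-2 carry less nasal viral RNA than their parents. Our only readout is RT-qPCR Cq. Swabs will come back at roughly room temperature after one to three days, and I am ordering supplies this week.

The usual first choice is to mail plain medium and add proteinase K afterward, but then nasal RNases can distort your loads en route. Put the enzyme in the outgoing kits: 0.4 mg/mL in 1 mL of nuclease-free water. It survives unrefrigerated for a good two weeks and should hold swab RNA steady for three days. You can also heat returns without uncapping them (37°C, then 75°C, 30 minutes apiece), assuming they remain infectious until inactivation is validated. Supporting data are sparse, so verify your route with paired patient swabs.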